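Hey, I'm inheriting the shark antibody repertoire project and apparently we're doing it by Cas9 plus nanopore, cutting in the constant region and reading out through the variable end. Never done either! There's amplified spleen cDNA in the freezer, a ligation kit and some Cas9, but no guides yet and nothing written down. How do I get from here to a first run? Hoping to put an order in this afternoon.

Start with guides. Using your species' constant region sequences, pick two or three per isotype in conserved sequence, about 100 to 200 bases into the first constant exon. Orient the PAM side toward the variable region, since reads favor that direction.

- Today, order crRNAs, tracrRNA, duplex buffer, terminal transferase, ddGTP, Quick CIP, thermolabile protease, Taq, dATP, AMPure beads, and any missing ligase or flow cells.
- Meanwhile, check cDNA size and concentration, then test the guides on a constant region amplicon.
- For the run, first block the cDNA's many 3' ends, or adapters tend to tie up the pores. Incubate 2 µg with 20 U transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer (37°C for two hours, then 75°C for 20 minutes), and bead-purify.
- Then follow Nanopore's Cas9 protocol, adding protease to free the cut ends: dephosphorylate, heat inactivate, cut, digest Cas9, heat inactivate, A-tail, ligate, clean up with Short Fragment Buffer and load. Occupancy may still be low. Use super accuracy basecalling.

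Before ordering, confirm the isotypes wanted (IgNAR, IgM or IgW) and that your Cas9 isn't a nickase or dead variant. If yield disappoints, fall back on 5' RACE PCR.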